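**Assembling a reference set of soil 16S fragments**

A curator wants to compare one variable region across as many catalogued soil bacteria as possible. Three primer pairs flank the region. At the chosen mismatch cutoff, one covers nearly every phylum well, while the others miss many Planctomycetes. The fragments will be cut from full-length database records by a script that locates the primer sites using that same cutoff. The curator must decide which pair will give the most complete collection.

A hasty verdict that these coverage figures need laboratory confirmation would mistake what is being produced. Such caution belongs to amplicon surveys, in which templates compete during PCR. In that setting, a phylum with low predicted coverage may amplify better than the community average and become overrepresented, so read shares must be checked in both directions against taxon-specific qPCR.

The curator's fragments come from a script. Each record passes or fails independently, nothing is amplified, and the rule used to calculate coverage is also the rule used for retrieval. Coverage therefore gives the desired quantity directly:

Records recovered for a phylum = records searched for that phylum × fractional coverage.

The ordinary procedure is sufficient. Evaluate all three pairs on the same database release, tabulate coverage by phylum, and select the pair that retains the most records across the groups of interest. Here that is the broadly matching pair. Extract the fragments, inspect any of implausible length, and record the release and cutoff so that others can rebuild the collection.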